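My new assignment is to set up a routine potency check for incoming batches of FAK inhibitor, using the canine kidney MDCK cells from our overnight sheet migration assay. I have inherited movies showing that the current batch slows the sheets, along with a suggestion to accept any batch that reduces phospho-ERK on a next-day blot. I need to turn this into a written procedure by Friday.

That acceptance rule could make me discard good inhibitor. In Caco-2 cells, a FAK inhibitor can reduce FAK phosphorylation and migration while driving phospho-ERK well above control, both after an hour and after a day. The picture across labs is mixed, with decreases and flat responses too, and I cannot assume which applies to MDCK.

I will therefore base acceptance on loss of FAK-pY397, and characterize ERK separately using our current batch. I need treated and vehicle dishes for one hour, and another set for 24 hours, all at the dose, density and serum level used for migration. An early sample alone could miss a rebound, while a late one could hide initial suppression.

For each kinase, I will divide the treated phospho/total ratio by the vehicle ratio from the same harvest. Pilot scatter will set my replicate number, and my tests will be two-sided.

If the direction flips between harvests, I will add intermediate times. If ERK overshoots, I will run a dose series and a chemically unrelated inhibitor before attributing it to FAK.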